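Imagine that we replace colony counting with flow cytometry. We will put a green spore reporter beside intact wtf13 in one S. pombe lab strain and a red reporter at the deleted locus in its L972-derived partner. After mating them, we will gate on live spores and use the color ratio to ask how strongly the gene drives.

A cytometer counts survivors beautifully, but it cannot tell you why they survived. Some supposedly identical stocks harbor wtf18-2, a spontaneously arisen antidote-only allele. Put it in both parents and the red spores are protected too, so your green share slips from nearly nine tenths to roughly half. A hundred thousand events will not expose that mistake. So begin with the two finished reporter strains. Sequence the driver's nearest antidote-only relatives in each, reading wtf18 right through its last exon. Knock out wtf18-2 in any carrier, and only then book the instrument.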